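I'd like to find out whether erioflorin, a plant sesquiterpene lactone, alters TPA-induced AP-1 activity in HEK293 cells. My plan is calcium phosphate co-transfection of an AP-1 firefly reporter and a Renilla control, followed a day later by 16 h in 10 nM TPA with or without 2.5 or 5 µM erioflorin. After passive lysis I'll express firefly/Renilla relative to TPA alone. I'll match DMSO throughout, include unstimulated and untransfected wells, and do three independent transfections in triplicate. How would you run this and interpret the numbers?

I'll follow the signal from plasmid to light. Calcium phosphate delivery varies between wells, but both plasmids share the precipitate, so Renilla should correct for that. I'd use one master mix per experiment and change the medium before treatment.

Next comes transcription, where TPA can also stimulate the Renilla promoter. If erioflorin blocked that induction, the ratio would understate AP-1 inhibition. Hiding a real effect would require Renilla to fall about as much as firefly, which is unlikely with a weakly responsive promoter such as TK and would be obvious in the raw counts.

The enzymes then accumulate in the presence of a thiol-reactive lactone. Could it alkylate firefly luciferase and mimic inhibition? Free compound is mostly discarded with the medium, but adducts would survive lysis. To mislead me, it would have to inactivate a sizeable fraction of the enzyme, and at 2.5 to 5 µM, competing with millimolar glutathione, I expect little loss. A few wells expressing constitutive firefly would check this cheaply.

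Finally, dying cells could detach and take their luciferase with them. Moderate loss removes both enzymes and cancels, so I'd distrust a dose only if the monolayer deteriorated or Renilla fell by roughly half or more.

I'd therefore run it as planned, with TK-Renilla, adding erioflorin together with TPA. I'd subtract untransfected background from each channel, calculate each well's ratio, average the triplicates and set TPA alone to 100% within each transfection, testing the log ratios paired by transfection (n = 3). TPA should give clear induction over unstimulated wells. A dose-dependent fall, with steady Renilla and constitutive firefly, means erioflorin reduces TPA-induced AP-1 activity, while a rise means enhancement. For example, if unstimulated wells read 20% and treated wells 60%, half the induced activity has been lost.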